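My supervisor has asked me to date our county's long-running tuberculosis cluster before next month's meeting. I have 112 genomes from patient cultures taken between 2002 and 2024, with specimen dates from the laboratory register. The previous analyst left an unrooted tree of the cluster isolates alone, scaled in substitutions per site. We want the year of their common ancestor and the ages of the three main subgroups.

The standard move is to root on the best root-to-tip regression and then date the nodes, and its flaw is that regression disregards the ancestry that isolates share. TreeTime and rtt with node.dating can therefore start from the wrong branch, squeezing many substitutions into short intervals or stretching a few over long ones. Somewhere around a quarter to a third of perfectly clocklike datasets may then fail model checks. Plugging in a published rate wouldn't rescue me, because the trouble lies in the root.

My main decision, then, is to estimate root and dates in one fit, where failures run at a few percent. I'll take BactDating, although treedater and LSD qualify too.

I'll begin by multiplying the branch lengths by the number of sites used to build the tree. A regression plot will give me a first impression of temporal signal, but a handsome R² won't settle the root or clock. Then I'll run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

Two checks follow. In DiagnoDating's posterior predictive check, I'll simulate substitutions over the dated branches and compare average length, variance, maximum and internal fraction with ours, adjusting for false discovery rate. For the residual check I need the posterior sample, as a lone estimate is underdispersed. Given l substitutions on a branch, u is uniform between F(l−1) and F(l), using the Poisson cumulative probability F at mean rate × duration. Each tree gets an Anderson-Darling test of qnorm(u) against N(0,1), and I'll quote the median p.

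If either falls below 0.05, I'll examine the worst branches. Weak signal is plausible in so slow an organism, as are rate variation and structure, while recombination is unlikely.

The failure rates I have in mind rest on limited simulations with faster evolution, so I could simulate at our rate to see whether they hold. At the meeting I'll show intervals and explain that passing checks doesn't certify the years.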